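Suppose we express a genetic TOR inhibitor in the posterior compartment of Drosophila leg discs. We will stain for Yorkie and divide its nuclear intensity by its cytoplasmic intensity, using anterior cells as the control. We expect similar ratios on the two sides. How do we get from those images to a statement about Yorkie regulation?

Start from the tissue, because it determines whether location can stand for activity. Yorkie must enter nuclei to drive transcription, and staining records that distribution. The assumed step is that nuclear Yorkie is productive. This fails in the wing pouch, where TOR inhibition increases nuclear Yorkie while targets fall, making knockdown-validated transcriptional reporters necessary.

These are leg discs, where TOR inhibition clearly changes neither localization nor target expression, so the usual inference stands. Divide the posterior ratio by the anterior ratio, and read a value near one as no evident change in Yorkie regulation.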